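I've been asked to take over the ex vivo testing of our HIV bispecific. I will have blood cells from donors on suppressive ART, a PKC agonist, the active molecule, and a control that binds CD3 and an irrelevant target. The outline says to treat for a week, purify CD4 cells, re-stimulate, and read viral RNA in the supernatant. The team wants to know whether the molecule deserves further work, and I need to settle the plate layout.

Ordinarily I would run active against control, with agonist in both, but I couldn't interpret a tie. The molecule might have failed, or the agonist might already have removed or desensitized the cells that would respond again. Using untreated cells as the comparator would be worse, since I would count the agonist's effect as killing.

So I need that effect measured in every donor. A pilot in other people won't tell me which of mine are affected.

I'll plate replicates of vehicle (V), agonist alone (A), agonist plus control (C), and agonist plus active (T), with total bispecific matched and antiretrovirals always present. After seven days I'll purify CD4 cells and re-stimulate equal viable numbers for three days, including the vehicle arm.

Before opening the T data, I'll write down how far A/V must fall to exceed replicate variation, and flag donors accordingly. Next I'll see whether C/A sits near one, since anything else suggests CD3 engagement is acting independently of the target. I also need C well clear of the quantification limit. Then I can calculate 100 × (1 − T/C) from medians and run a rank test.

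The team will see everyone, combined and split by flag, with flagged nulls labeled inconclusive. I won't discard anyone, because the evidence is thin and doesn't establish that a flag predicts non-response. I should request extra donors, though. If half can't show an effect, my mean log reduction roughly halves.

If cells run short, I'll give up A and keep V. C/V can stand in, provided the control does little, although having C in both ratios lets noise exaggerate the group difference.

I'll describe the outcome as inducible RNA. A fall doesn't prove death, and proviruses first waking at re-stimulation could hide true killing.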